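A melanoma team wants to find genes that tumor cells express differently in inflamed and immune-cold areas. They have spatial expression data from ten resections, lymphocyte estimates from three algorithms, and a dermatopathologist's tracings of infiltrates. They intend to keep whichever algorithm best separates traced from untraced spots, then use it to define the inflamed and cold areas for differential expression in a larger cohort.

Question 1. How could this choice of algorithm distort the gene list?

Answer. Tracings can leave out entire dense infiltrates. An algorithm that detects those is marked wrong, so one that misses them may win. It would then put inflamed tissue in the cold group, blurring the expression differences.

Question 2. What should the team do before choosing?

Answer. They should pool, across algorithms, untraced spots whose estimates exceed their slide's Q3 + 1.5 × IQR, then add equally many random spots and some traced ones. A second pathologist, blind to source and estimate, grades the shuffled crops from 1 to 3. Omissions are indicated if candidates beat random spots in a one-sided rank-sum test and resemble traced spots. Candidates resembling random spots are probably algorithm errors.

Question 3. When can the gene analysis rely on one winner?

Answer. With the positive grade set in advance, the ranking should hold under original labels, individually reviewed corrections, and exclusion of disputed spots. Otherwise the choice is unresolved. Even a stable winner may miss infiltrates, so an independent stain of supposedly cold areas is worthwhile.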